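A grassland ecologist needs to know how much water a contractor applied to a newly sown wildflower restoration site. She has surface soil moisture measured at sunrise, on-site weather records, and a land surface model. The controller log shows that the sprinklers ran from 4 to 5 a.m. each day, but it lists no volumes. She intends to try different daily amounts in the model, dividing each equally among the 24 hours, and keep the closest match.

**1. Which way is her estimate likely to err, and why?**

It will probably be high. Water spread thinly through the day can leave modeled soil drier overall than one concentrated dose, possibly through greater evaporation. Matching the measurements then takes surplus water. Because 0.01 cm³/cm³ can correspond to a fifth or more of seasonal irrigation, an excess of about half is plausible.

**2. What should she do instead?**

She should deliver every trial amount between 4 and 5 a.m. and compare it with the measurements at sunrise. To gauge the original error, she runs both timings with equal water, varies the total to find S = Δmoisture/Δirrigation, and calculates (mean sunrise moisture with logged timing − mean sunrise moisture with all-day timing)/S.

**3. How can she tell whether this applies to her wildflowers?**

Researchers' findings disagree, and these sizes may not transfer to her soil or model. She should simulate a season with known morning doses and estimate them under both timings. She must compare seasonal totals, since an inflated series can still correlate almost perfectly with the truth.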